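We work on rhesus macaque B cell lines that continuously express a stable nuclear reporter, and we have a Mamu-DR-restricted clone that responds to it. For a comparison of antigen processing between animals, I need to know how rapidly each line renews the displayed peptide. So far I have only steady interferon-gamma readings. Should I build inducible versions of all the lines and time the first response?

Keep your existing lines, because induction can add days of protein accumulation. Class II display can be acid-stripped, just as class I can, using prolonged cold treatment. Give washed cells 20 minutes on ice in 0.131 M citric acid with 0.066 M Na2HPO4, pH 3.1. Neutralise, wash and return them to culture. Fix aliquots at once and over several days, then follow nonsaturating responses as (stripped − background)/(unstripped − background), with reporter-negative cells as background. This is borrowed from human lines, so check that yours start near zero, survive and still present added peptide.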